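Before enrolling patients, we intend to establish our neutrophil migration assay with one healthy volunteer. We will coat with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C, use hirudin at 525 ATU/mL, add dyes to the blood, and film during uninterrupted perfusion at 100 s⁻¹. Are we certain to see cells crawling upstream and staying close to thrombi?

This setup works, and you should expect an upstream preference across the cell population. Clear proximity to thrombi appears in most healthy donors but not all, so one volunteer is too few to judge the assay.

If proximity is weak, compare distances to the nearest thrombus with random tracks matched in length and speed, and examine speed and angle separately. Good upstream crawling without clear proximity can be normal.

If cells are slow and undirected, check for a stalled pump or buffer entering the line. Stopping flow or washing out at 200 s⁻¹ produces that pattern in healthy cells, so do not use either to improve the picture.

If most cells travel downstream, recalculate wall shear from the channel dimensions and flow rate. That behavior is expected at 300 s⁻¹. Even at 200 s⁻¹, where upstream movement persists in blood, fewer donors show clear thrombus-directed movement.

Keep the protocol as written, load enough blood to finish every movie, and run several healthy donors before starting on patients.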